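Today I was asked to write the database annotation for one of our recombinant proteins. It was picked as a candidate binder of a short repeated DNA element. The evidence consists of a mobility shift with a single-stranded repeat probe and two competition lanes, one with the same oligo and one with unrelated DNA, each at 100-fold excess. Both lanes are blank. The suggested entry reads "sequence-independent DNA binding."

What would have to be true for that entry to hold? Affinities would need to be similar across sequences, and I have no affinities. A poor ligand can empty a lane by outnumbering the probe. Lower competitor doses would help, but I would still be ignoring the opposite strand, where the tightest binding might lie.

So my order needs both strands separately, the annealed duplex and shuffled versions with the same length and base content. I should vary copy number at fixed length too, because a lone motif might falsely look inactive.

I'll immobilize them sparsely and equally for surface plasmon resonance, vary the protein concentration P, and fit equilibrium responses to R = Rmax × P/(Kd + P). Then I'll compare apparent dissociation constants, with the tag alone as a control. If the answer conflicts with the gel, I'll rerun the shift using the best binder, subsaturating protein and graded competitor.

I don't know how often such gels hide selectivity, as the evidence is thin. My provisional entry is "binds DNA; sequence preference undetermined."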